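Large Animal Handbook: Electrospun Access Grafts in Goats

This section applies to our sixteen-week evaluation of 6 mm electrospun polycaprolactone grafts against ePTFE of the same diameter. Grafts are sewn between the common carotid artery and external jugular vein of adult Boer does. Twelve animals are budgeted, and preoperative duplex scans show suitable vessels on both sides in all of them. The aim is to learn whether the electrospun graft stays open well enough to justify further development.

1. Give each doe one graft, leaving the other jugular untouched or sham-operated. Using both sides is tempting because it provides an internal control, but either material can stenose its outflow vein. Both routes from the head may then narrow in roughly four weeks, producing brain edema that requires euthanasia.

2. Randomize six does to each material, three left and three right, so that side is balanced. Regard this as feasibility work, because a patency comparison will probably need more animals.

3. If an exception requires two grafts per doe, settle neurological humane endpoints beforehand and watch a small first cohort past week four. Allow for deaths by enrolling n/(1 − p), where n is the number needed at completion and p is the fraction lost. Starting with p at one third, eight completers require twelve does.

4. Scan the grafts and both jugulars weekly, since graft flow alone can miss failing drainage. If both veins narrow, think of the brain first. Arrange prompt veterinary review and scan more often, however lively the doe seems.

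5. Call for emergency care on seeing head swelling, dullness, head pressing, ataxia, blindness or seizures. These can appear while the grafts are still open.

6. At necropsy, section the venous anastomosis and outflow vein before recording thrombosis, because neointimal hyperplasia can close a graft without clot. Examine the brain after every early death so that edema is not missed.

7. Recalculate patency with all implanted grafts in the denominator. Does lost to stenosis take the worst outcomes with them, so a survivors-only figure is too favorable.

These are reasoned precautions, and they will not stop the grafted vein from narrowing. The evidence is sparse and other groups' findings differ. Check the risk against our own scans and necropsies, and revise p accordingly.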